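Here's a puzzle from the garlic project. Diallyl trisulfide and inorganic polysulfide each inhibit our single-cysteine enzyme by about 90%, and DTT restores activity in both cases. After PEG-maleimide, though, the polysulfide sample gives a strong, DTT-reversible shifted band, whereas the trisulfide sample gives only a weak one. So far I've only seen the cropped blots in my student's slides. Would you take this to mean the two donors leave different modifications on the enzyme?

Probably, yes. Polysulfide likely leaves a persulfide, while diallyl trisulfide can leave an allyl mixed disulfide, which inhibits reversibly but cannot react with maleimide. First, ask for the uncropped blots and see where the trisulfide-treated protein went:

- Mostly unshifted monomer fits allylation.
- A DTT-sensitive dimer suggests a disulfide or polysulfide bridge between subunits.
- A shift that survives DTT suggests free thiol at labeling, so the modification may have been lost during handling.
- Low total signal points to protein loss or poor transfer, which a Coomassie gel will distinguish.

Also check both samples for dimers without label, DTT or boiling, since a sulfur-bridged dimer may break during labeling and give the same reversible shift as a persulfide.

Intact MS on desalted, unreduced samples, including the dimer mass range, should settle it. Expect +32 Da for persulfide, +72 for allyl disulfide and +104 for allyl trisulfide. Cap a parallel aliquot with iodoacetamide, since persulfides decay, and look for +89.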